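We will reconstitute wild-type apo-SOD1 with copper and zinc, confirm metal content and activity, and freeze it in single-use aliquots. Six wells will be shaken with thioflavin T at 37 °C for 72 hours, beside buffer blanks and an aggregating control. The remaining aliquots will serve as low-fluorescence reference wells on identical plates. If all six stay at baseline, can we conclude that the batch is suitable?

Comments: Loading with copper is a reactive step, and such steps can make more than their intended product. Reverse transcription, for instance, can yield primer-derived artifacts that pass for real sequencing tags, possibly because the enzyme copies its own primer. Here copper may oxidize free cysteines without lowering metal content or activity, and that probably suppresses aggregation. Crediting the metals would therefore require a thiol count and a control that bypasses or reverses reconstitution.

That mistake needs a claim about why the wells stay dark, however, and you make none. You are testing the very batch you will use, under the conditions of use. Oxidized or not, it qualifies if it stays at baseline.

1. Reconstitute and freeze as drafted.
2. Run thawed aliquots for the full 72 hours.
3. Accept the batch if all six wells stay flat while the aggregating control rises.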